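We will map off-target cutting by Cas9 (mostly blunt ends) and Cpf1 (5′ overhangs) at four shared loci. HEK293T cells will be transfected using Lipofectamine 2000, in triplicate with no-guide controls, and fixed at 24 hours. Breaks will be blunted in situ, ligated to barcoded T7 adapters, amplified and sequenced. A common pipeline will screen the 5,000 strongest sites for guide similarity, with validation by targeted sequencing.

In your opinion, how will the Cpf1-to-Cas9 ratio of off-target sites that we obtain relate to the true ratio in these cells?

The different ends are the first thing to consider, because poorer capture of Cpf1 breaks would make it look falsely specific. However, a short 5′ overhang with a recessed 3′ hydroxyl is an excellent substrate for the polymerase in a standard blunting mix. Once filled in, it should ligate much like a Cas9 end. Blunting would have to fail at most Cpf1 breaks to create a severalfold difference, and the chemistry gives little reason to expect that. Its staggered ends also map a few bases apart, which ordinary clustering accommodates, provided your search allows each enzyme's PAM and cut position.

You are also taking a snapshot of breaks open at 24 hours, so signal depends on repair as well as cutting, and rare off-targets can fall below endogenous breaks in the top 5,000. The enzymes may differ somewhat in cutting and release kinetics, but both should still be expressed and cutting then. I would expect this to affect marginal sites for both, without hiding one enzyme's substantial off-targets. Comparing on-target break signal with indel frequency at your four loci will reveal any gross imbalance, which validating detected off-targets alone would not.

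I expect your ratio to approximate the true ratio for sites cut often enough to detect, with no large systematic bias against Cpf1. It will probably be below one, and I would read that as greater Cpf1 specificity for these guides. Report the validated counts alongside it, since they may be small enough for one or two sites to shift the ratio noticeably.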